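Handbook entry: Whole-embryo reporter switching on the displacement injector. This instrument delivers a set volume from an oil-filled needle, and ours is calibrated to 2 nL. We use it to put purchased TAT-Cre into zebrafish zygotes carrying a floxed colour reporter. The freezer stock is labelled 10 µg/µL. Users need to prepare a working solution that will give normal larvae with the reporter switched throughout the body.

1. Plan on 1 ng per zygote, which leaves about two thirds of carriers healthy and completely switched. An mRNA-sized 100 pg does nothing visible, probably because protein is not replenished.
2. Dilute the stock twentyfold in ultrapure water on ice, because 1 ng ÷ 2 nL is 0.5 µg/µL.
3. Inject into the cell, since filling the chorion fails.
4. When unsure, lean towards 2 ng. Half a nanogram mostly makes mosaics, while clear toxicity comes around 10 ng.
5. Test each new lot at 0.5, 1, 2 and 5 ng, because these amounts rest on one preparation.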